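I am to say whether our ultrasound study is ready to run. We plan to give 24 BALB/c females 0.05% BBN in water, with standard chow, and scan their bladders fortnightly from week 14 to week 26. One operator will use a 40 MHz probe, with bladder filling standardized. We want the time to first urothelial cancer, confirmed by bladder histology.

Uneven filling can mimic wall thickening, but the plan already controls filling.

What bothers me is that both the field of view and the calendar assume we know where and when disease will appear. Those expectations can fail on moving between strains or sexes, and an instrument aimed at the wrong place keeps returning reassuring pictures. Our bladder window and late start would suit C57BL/6 females. With these mice, we would log animals as cancer-free until they died.

BALB/c females on this regimen mostly develop carcinoma of the renal pelvis or ureter, though nobody knows why. I should expect it in roughly 85–90% of evaluable mice by weeks 17–20, and bladder cancer in a fifth at most. Losses before week 20 are common, and invasive upper tract cancer is their likeliest explanation.

So it isn't ready. I'll ask for checks of weight, posture and hematuria from the first month, and an endpoint near week 17. We can try scanning the kidneys, but histology must decide: both kidneys, full-length ureters and bladder from every animal, including those found dead. Since the rates rest on limited evidence and diet can change the site, we'll begin with a pilot on one recorded chow.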